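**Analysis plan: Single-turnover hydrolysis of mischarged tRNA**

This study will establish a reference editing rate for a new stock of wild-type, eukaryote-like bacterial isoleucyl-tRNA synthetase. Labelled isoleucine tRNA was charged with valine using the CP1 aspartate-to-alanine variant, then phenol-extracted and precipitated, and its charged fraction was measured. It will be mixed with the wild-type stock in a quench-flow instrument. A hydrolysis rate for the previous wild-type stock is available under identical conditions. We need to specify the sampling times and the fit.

The data arise as excess enzyme binds mischarged tRNA and removes its valine. When binding is fast, the charged fraction decays exponentially at a rate set by the enzyme in the reaction.

A schedule based on wild-type kinetics can be too short when the reaction being timed is synthesis by the aspartate-to-alanine variant, since that substitution can slow charging severalfold in some orthologues. Here the variant only prepared the substrate and was removed by extraction. Its speed has no bearing on the decay, so we will schedule directly from the existing wild-type rate.

1. We will calculate the expected half-life as 0.693/k, using the previous stock's hydrolysis rate.
2. We will mix excess enzyme with limiting substrate and quench at 0.25, 0.5, 1, 2 and 4 half-lives. A zero-time sample and an endpoint at ten half-lives will define the amplitude.
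3. We will run a control without enzyme over the same period to check for spontaneous deacylation.
4. We will subtract background and express charged tRNA as a fraction of total tRNA in each sample.
5. We will fit y = y∞ + A exp(−kt), leaving all three parameters free. Incomplete initial charging will be accommodated by the amplitude.
6. We will inspect the residuals and confirm that the decay has reached its baseline.
7. We will repeat the series at twice the enzyme concentration. Agreement between the rates will exclude rate-limiting binding. If the rate rises, we will increase the concentration until it stops changing.
8. We will fit independent replicate series separately and report the mean rate and its uncertainty alongside the previous value.

The fitted constant will be reported as the wild-type stock's single-turnover deacylation rate. Neither the sampling window nor the interpretation needs any allowance for the variant used to make the substrate.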